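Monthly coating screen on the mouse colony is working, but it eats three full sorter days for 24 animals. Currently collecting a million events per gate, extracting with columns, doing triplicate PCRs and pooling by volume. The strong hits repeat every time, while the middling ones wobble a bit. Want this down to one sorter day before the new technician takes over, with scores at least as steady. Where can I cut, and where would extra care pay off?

Cut events per gate, since that is what costs sorter time, and put the care into DNA recovery and pooling.

1. Collect 200,000 to 250,000 events per gate. A taxon at 0.1% still contributes about 200 cells, and collection takes a quarter of the time or less. Have staining finished before the booking starts.
2. Replace columns with bead beating in a small volume and magnetic bead cleanup, which usually loses less at low input. Use low-binding tubes.
3. Run one PCR per fraction with more template, at about 30 cycles. Triplicates add little.
4. Quantify libraries with PicoGreen and pool equimolar, aiming for 30,000 to 50,000 reads each. Pooling by volume gives uneven depth between a mouse's two fractions, which can shift scores even after rarefying and may explain some wobble. Record log2(positive reads / negative reads) from the raw totals, and include it as a covariate if the middling scores track it.
5. Include sheath and extraction blanks, because contamination matters more with fewer cells, and a frozen aliquot of pooled faeces each month to track drift.

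Before the handover, run four mice in duplicate by both methods and compare the spread of the middling scores. That also reveals any shift from changing extraction, and makes a good training run.

If poorly coated samples still overrun the day, enrich them magnetically before sorting, collecting negatives from unenriched material. If scores get noisier, try 400,000 events with that enrichment.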